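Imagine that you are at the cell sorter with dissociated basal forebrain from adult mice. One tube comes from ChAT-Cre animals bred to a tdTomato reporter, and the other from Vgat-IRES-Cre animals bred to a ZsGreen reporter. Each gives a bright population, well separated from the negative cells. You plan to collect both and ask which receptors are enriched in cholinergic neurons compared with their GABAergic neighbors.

What does that brightness tell you? It says that the cell, or its precursor, made Cre at some point. In the Vgat cross, most of the region's cholinergic neurons can meet that condition. They land in your green tube, and tightening the gate won't reliably remove them, because their reporter really is on.

So change how you label. Take adult Vgat-IRES-Cre mice, inject about 30 nl of a Cre-dependent fluorophore AAV, and wait four weeks, just as you would for patching. Now only Cre activity after injection counts, and very few cholinergic cells light up. Expect a smaller harvest. Confirm identity with Vgat in situ hybridization, and make sure injected Cre-negative littermates stay dark.

Must you abandon the red tube as well? Usually not. In this region, ChAT crosses rival virus, and almost every labeled cell is cholinergic. But experience differs among labs, and the occasional mouse has obvious stray expression and must be excluded. Whichever route you take, stain sections for ChAT and look for it in at least 95 of every 100 fluorescent cells.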